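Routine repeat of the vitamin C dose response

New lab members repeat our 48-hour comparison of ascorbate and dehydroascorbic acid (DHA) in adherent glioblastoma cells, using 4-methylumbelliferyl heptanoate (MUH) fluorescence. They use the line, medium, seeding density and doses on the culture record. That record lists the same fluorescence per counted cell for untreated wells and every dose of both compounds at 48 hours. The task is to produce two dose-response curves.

MUH can miss DHA's effect when fluorescence stops tracking cell number. Here it already matches counts under identical conditions, so use MUH alone.

1. Wash with PBS to remove treatment medium.
2. Add 100 µg/mL MUH in medium without serum or phenol red, which limits interference.
3. Incubate at 37 °C for up to an hour to develop the signal, then read at 355 nm excitation and 460 nm emission.
4. Plot 100 × (treated − blank) / (untreated − blank) to put both compounds on one scale, and interpret the curves as usual.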